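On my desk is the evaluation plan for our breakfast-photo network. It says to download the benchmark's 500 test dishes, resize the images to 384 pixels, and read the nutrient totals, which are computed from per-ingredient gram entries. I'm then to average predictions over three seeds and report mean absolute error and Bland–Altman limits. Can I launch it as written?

The script takes sums of recorded numbers as truth. Addition preserves a gross recording error, and the score can't tell whose error it is. If 40 g of granola appears as 4,000 g, every nutrient in that granola is inflated, and a sensible prediction becomes a huge shortfall. Three or four such bowls could set my limits, and I'd describe the network as much less precise than it is.

It isn't ready until I add a label audit ahead of scoring. I'll check the extremes for physical sense, each ingredient against ordinary servings, and each total against its parts. For flagged bowls I'll open the photograph, fix only what independent evidence supports, and redo the nutrients. Big breakfasts stay if they're real, and unfixable records go. The results table gets two columns, original labels and corrected labels, with a count of edits and exclusions underneath.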